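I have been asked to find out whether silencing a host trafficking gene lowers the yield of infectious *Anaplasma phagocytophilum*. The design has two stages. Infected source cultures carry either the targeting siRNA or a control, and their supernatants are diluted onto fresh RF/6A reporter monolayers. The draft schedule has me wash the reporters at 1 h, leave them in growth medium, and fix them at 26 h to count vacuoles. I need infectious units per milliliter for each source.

The reporter plates run about eight hours past the start of bacterial release, which comes near 18 h in these cells. During that interval, primary vacuoles will empty and seed small secondary ones. I could end up about fourfold low, and I cannot assume that a fixed multiplier would repair the counts.

I will therefore add chloramphenicol to 105 µM in every reporter well at 16 h and keep it there until fixation. Exit depends on bacterial protein synthesis, so the vacuoles should stay full. The source cultures must remain free of the drug, since their release is what I am measuring. Their supernatants need plating immediately, because infectivity roughly halves in an hour at 37°C.

My titer will be mean DAPI- and P44-positive vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

The schedule is based on a single strain. If I find empty surface vacuoles or clusters of single bacteria, I will time release with hourly supernatant transfers and treat two hours before it begins.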